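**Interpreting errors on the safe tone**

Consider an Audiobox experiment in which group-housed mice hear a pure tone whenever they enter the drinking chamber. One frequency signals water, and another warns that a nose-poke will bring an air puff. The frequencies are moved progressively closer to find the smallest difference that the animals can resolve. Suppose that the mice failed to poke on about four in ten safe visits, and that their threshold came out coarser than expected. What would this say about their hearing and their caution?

The usual analysis treats every visit as a trial and every missing poke as a decision to withhold, so these mice would appear wary and poor at telling frequencies apart. Its flaw is that roughly a third of safe visits are pokeless even before punishment begins. Most of these are very brief, and many are probably not attempts to drink.

A visit that would be pokeless with either tone pushes both hit and false-alarm rates toward one, compressing d′. Counting all visits gives a lower d′ and a higher threshold than excluding the brief ones. This is established for young, non-deprived, group-housed female C57BL/6JOlaHsd mice, and should be checked first in other animals or under water restriction.

The result should therefore be interpreted only after the following steps.

1. Plot visit durations, preferably from before conditioning, and look for a sharp peak of brief, pokeless visits. If brief visits are essentially absent, the original scoring stands.
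2. Fix a cutoff from the peak before calculating d′. For a peak at 1 s, start with 1 s.
3. Remove all visits at or below the cutoff, regardless of tone or response. False alarms should fall much more than hits, although longer pokeless visits will remain.
4. For both full and filtered data, calculate d′ = z(hit rate) − z(false-alarm rate). These rates are the pokeless fractions of punished and safe visits respectively, and z converts a proportion to a standard normal score. Read off thresholds at the same criterion, and repeat with neighbouring cutoffs.
5. Compare each animal's pre-conditioning share of brief pokeless visits with its share for each tone at each difficulty. Stability supports filtering. An excess on the punished tone suggests that real hits are being removed. A rise on the safe tone suggests that real false alarms are being removed, which can inflate d′ and conceal spreading avoidance.

Some quick exits are probably real avoidance, so the filtered threshold is not necessarily the more accurate. Present d′ and thresholds both ways, state the share excluded for each tone, and base claims about hearing or caution on what both analyses support.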